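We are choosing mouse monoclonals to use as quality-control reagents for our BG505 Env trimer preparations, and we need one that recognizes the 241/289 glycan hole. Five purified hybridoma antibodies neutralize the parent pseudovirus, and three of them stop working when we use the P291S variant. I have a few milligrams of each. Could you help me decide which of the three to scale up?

Establish where they bind before choosing. P291S also blocks antibodies to neighboring C3/V4, so any of the three could be the wrong reagent.

Titrate each against the parent, separate S241N, P291S and T465N knock-ins, individual glycan deletions at 339, 363 and 392, and mutants at 357–360 and 396. Include a known hole antibody and a broadly neutralizing control. Calculate 100 × parent IC50 / mutant IC50 and flag values below 50%, or use a lower cutoff if replicates vary nearly twofold.

Your best candidate loses activity against S241N while largely tolerating the C3/V4 changes. Confirm its footprint by negative-stain microscopy of Fab–trimer complexes, because S241N can also block fusion-peptide antibodies.

Set aside clones impaired at 357–360 or 396 as C3-region antibodies. Dependence on glycans 339/392 with S241N tolerated supports C3/V4, although some mouse antibodies in this region barely need those glycans. T465N loss with both hole knock-ins tolerated favors C3/465, but its power to separate these sites is unproven, so check footprints before labeling those tubes.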